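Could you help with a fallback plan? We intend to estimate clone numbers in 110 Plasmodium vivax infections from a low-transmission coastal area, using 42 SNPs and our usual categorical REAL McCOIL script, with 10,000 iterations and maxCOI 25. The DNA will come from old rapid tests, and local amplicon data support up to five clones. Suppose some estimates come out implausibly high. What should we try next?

Before buying more genotyping, look at how much freedom the fit has. When a count is estimated together with other unknowns, merely permitting unrealistic values can let some samples end up there, even if their data seem to forbid it.

You permit five times the locally supported maximum, and old tests may yield patchy calls. In falciparum simulations at low transmission, generous caps can make single clones with no heterozygous calls look highly complex, particularly when missing or minor-allele calls abound. Uncertain allele frequencies may be involved. For vivax this is only a suspicion, but you could mistake such errors for accumulated relapses or reinfections.

First inspect the high scorers' fractions of heterozygous, missing and homozygous minor-allele calls. Then refit with maxCOI 5 and M0 at 2, and again with an intermediate cap and other starting values. If the generous setting is at fault, homozygous samples should swing widely between runs. In that case, report the locally capped fit, raising the limit only if samples pressed against it have heterozygosity that supports additional clones.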